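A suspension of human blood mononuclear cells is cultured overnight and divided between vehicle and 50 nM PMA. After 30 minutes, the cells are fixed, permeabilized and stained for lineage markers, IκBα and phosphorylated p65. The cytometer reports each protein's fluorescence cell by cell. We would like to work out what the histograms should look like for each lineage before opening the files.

Both measured proteins lie upstream of transcription, so the prediction depends only on what activates IκB kinase.

PMA mimics diacylglycerol and activates protein kinase C. In lymphocytes, this drives IκB kinase, leading to IκBα degradation and p65 phosphorylation. A responding cell therefore becomes dimmer for IκBα and brighter for phospho-p65.

Because PMA bypasses antigen receptors, receptor specificity does not select a responding subset. Ionomycin supplies the calcium signal for NFAT, which cytokine production needs, but the chain above can run without it. Reasoning from cytokine protocols therefore underestimates the response.

Write the stimulated histogram as f × activated + (1 − f) × resting, where f is the responding fraction. For T and B cells, f is close to one, giving a single displaced peak that may still overlap vehicle.

Monocyte behavior cannot be deduced this way. They show no robust shift under these conditions and need 100 ng/mL ultrapure LPS as their control. Support across donors and conditions is narrow, so verify the prediction by overlaying each lineage on its own vehicle.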